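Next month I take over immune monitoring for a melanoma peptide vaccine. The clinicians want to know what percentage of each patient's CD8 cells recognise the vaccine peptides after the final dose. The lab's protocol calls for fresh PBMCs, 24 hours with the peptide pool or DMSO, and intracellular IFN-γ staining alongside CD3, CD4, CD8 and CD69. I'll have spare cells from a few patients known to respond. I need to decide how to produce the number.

Most people would gate CD69+ IFN-γ+ CD8 cells, take away the DMSO value and call the rest vaccine-specific. But in long PBMC stimulations, real peptide recognition can bring in MAIT, γδ T and NK cells by way of IFN-γ receptor signalling, until they are the main producers. That signal needs peptide, so subtraction would leave it, and activated MAIT cells would satisfy my CD69 requirement. It hasn't been settled whether tumour peptides do this, which makes it a good use for my spare cells.

I'll run those responders for the normal 24 hours, adding TCRγδ, Vα7.2 and CD161 to the stain. Then I'll analyse each file twice. The first pass uses our present gates. The second starts from CD3+ lymphocytes, discards γδ cells and anything both Vα7.2+ and CD161-high, and only then splits CD4 from CD8. Each pass gets its own identically gated DMSO subtraction.

Matching answers mean the protocol stays. If there is a meaningful gap, I'll adopt the extra gates or move to eight hours before the monitoring samples start.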